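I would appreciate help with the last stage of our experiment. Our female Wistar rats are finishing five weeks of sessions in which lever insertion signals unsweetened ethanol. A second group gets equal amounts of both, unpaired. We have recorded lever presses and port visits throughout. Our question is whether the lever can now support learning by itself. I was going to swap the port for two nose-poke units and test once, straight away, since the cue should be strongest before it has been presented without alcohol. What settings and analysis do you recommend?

The most valuable change is to schedule about four daily tests. Although the first suffers least extinction, it can miss conditioned reinforcement by an ethanol cue. A preference might occupy just the middle sessions or wait until the last, and only your sign-trackers may develop it.

**Day 0.** Complete training and designate as sign-trackers the rats that reliably engage the lever. Decide your statistical comparisons now, including these animals versus the rest of the paired group.

**Day 1.** Exchange the port for the two units. If you want habituation, let each rat investigate briefly while you count pokes and deliver nothing. The ideal length is unknown, so try out a duration over which poking slows but persists. Assign active sides so that existing biases are balanced.

**Days 2 to 5.** Leave the ethanol out. Program a 2.5-second lever insertion for active pokes one, two and three, then switch to variable ratio 2. The inactive unit only records. Each session lasts 30 minutes from the first active poke, with a 60-minute limit for rats that never make one.

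**Analysis.** Compute (active − inactive) for paired rats minus (active − inactive) for unpaired rats. Evaluate group, unit and session in the same model, adjusting for multiple tests. Graph both units daily, and remember that one significant day beside a nonsignificant one does not demonstrate change. Contacts with the earned lever may separate groups sooner, but indicate attraction only. Keep any correlation between sign-tracking and pokes within groups, because pooling can inflate it.

Even after brief habituation, your first test may be flat. Should counts start high and later diverge, avoid concluding that exploration masked the effect. That remains unproven, and the rats may simply be learning gradually.

Finally, treat this run as a check of the timing in your hands. The delay derives from a single laboratory, and others using food cues commonly succeed in one session with no habituation in their methods.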